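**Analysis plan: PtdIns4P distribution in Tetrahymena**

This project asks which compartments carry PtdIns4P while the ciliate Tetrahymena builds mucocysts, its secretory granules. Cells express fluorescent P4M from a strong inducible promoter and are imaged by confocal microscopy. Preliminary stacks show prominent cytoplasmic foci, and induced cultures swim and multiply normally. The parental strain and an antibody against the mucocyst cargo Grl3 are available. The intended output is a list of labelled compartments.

Assigning the brightest foci to organelles could catalogue structures made by the probe. In Toxoplasma, abundant P4M can cluster granule cargo in undersized vesicles without impairing growth. That evidence does not establish the effect in ciliates, so we will test for it first.

1. **Primary comparison.** We will stain Grl3 in parental cells, probe-expressing cells and cells expressing non-binding P4M K568A. Using that channel alone, we will score cargo as normally distributed, clustered or absent in at least 50 cells per group in each of three replicates. Excess clustering with the binding probe indicates an artefact. Diffuse mutant fluorescence alone decides nothing.

2. **Inclusion rule.** Mapping will begin with the weak binder GOLPH3 and avoid tandem domains. Cells will be binned by total fluorescence, and a bin will qualify only if its cargo pattern matches the parent. This applies to every probe.

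3. **Identity.** We will calculate Pearson correlations with cargo and a validated trans-Golgi marker. Cargo overlap that climbs with brightness, together with poor Golgi overlap, will raise suspicion. FAPP1, if added, will be imaged live because fixation can disperse it.

4. **Division.** Dividing cells will be analysed separately, since a probe may relocate while cargo remains clustered.

5. **Confirmation.** We will compare vesicle diameters by electron microscopy and measure stimulated secretion as background-corrected released cargo divided by total cargo. The parent will supply reference values, and acquisition settings will stay fixed.

6. **Reversibility.** Stable clones will be selected with expression off. We will then check whether cargo clusters appear on induction and disappear as the probe clears.

7. **Reporting.** The final list will contain only pools seen with undisturbed cargo, without estimates of relative size. Probe-dependent clusters will be listed as induced. These measurements cannot prove lipid sequestration or show that a cluster reflects a normal intermediate.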